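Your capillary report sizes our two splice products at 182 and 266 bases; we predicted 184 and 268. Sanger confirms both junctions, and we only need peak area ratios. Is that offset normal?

Yes, a two base offset is normal, and you can use the peak areas as they are. Capillary sizes are estimated from mobility relative to a size standard, and mobility also depends on base composition, the dye label and the run conditions. Apparent sizes are therefore very reproducible, but often a few bases from the true length.

Both of your products are shifted by the same amount, the 84 base spacing is exactly as predicted, and Sanger has confirmed the junctions, so there is nothing to correct or rerun.

For the ratios, the usual routine applies:

1. Center your analysis bins on the observed sizes of 182 and 266, allowing about one base either side.
2. Divide the area of one peak by the sum of both. With a single end-labeled primer, no length correction is needed. With an intercalating dye, use molarity or divide each area by its length first.
3. Use traces in which neither peak is saturated, since clipping underestimates the stronger product.
4. If a peak has a shoulder one base away from the extra A added by Taq, include it in that product's area consistently.

In your methods, give the sequence-confirmed lengths of 184 and 268 bases and mention that they migrated at 182 and 266.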